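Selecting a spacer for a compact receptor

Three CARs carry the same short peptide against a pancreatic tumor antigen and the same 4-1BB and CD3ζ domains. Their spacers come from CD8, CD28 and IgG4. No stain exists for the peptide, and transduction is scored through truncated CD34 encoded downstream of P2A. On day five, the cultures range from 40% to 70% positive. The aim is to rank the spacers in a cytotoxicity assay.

Every expression measurement here concerns CD34, a separate protein from the receptor. One member of such a panel can be strongly marker-positive yet almost devoid of CAR. Equalizing CD34 would then put a potentially useful spacer last. Evidence for this failure is limited and its mechanism is unresolved, so each final vector needs checking before normalization.

1. Wash and lyse about five million cells from each culture and an untransduced control from the same donor.
2. Resolve equal protein on a reducing gel. Probe with about 0.2 µg/mL antibody against cytoplasmic CD3ζ. Use a different antibody species and fluorescence channel for GAPDH, which can overlap compact CARs.
3. Locate the transduction-specific band above endogenous CD3ζ at 16 kDa.
4. From unsaturated bands, compute CAR signal ÷ (GAPDH signal × CD34-positive fraction).

This index reflects total protein and has no validated cutoff. Broadly similar values permit matching by CD34, whereas large differences confound the ranking. A nearly absent receptor cannot be offset by plating more cells. Confirm its sequence, test it without the marker, and rank the panel only in a shared format in which all three are expressed.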